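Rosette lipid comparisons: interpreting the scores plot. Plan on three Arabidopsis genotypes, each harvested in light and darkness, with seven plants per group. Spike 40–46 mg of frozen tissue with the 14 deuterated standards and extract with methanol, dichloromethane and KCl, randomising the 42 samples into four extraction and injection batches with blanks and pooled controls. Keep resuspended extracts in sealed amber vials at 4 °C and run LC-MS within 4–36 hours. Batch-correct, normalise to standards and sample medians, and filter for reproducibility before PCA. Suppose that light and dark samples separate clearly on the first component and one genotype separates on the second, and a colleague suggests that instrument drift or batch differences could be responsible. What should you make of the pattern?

The deciding detail is that samples were randomised across extraction and injection batches. LC-MS response does drift, and batches do differ, but to create these clusters the variation would have to track light treatment along one axis and genotype along another. With ten or eleven randomly assigned samples per batch, each batch holds a mixture of groups, making that alignment very unlikely. Time spent waiting at 4 °C is shared out in the same way.

The deuterated standards also compensate for much of the variation in recovery and response, while the pooled controls support batch correction and removal of unstable features. Any remaining drift would mainly widen the scatter within groups and blur their separation.

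Read the pattern as biological. Light versus darkness accounts for the largest share of variation in relative lipid composition, and one genotype differs from the other two along the next largest axis. Use the loadings to identify the lipids behind each separation, then test those lipids for effects of light, genotype and their interaction, controlling the false discovery rate.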